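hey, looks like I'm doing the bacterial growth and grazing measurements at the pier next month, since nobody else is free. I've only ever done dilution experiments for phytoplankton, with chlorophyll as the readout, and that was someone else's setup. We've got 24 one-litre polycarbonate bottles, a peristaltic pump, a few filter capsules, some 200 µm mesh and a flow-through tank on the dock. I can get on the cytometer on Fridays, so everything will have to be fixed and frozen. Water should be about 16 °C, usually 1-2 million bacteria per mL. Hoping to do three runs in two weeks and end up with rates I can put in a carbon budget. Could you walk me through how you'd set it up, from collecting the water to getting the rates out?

I'd run 10, 25, 50, 75 and 100% seawater in triplicate, plus three diluent-only controls. Acid-wash and rinse everything, flush the capsules, and screen water gently through 200 µm. Make 0.2 µm diluent from the same water, mix, and fill bottles completely. Incubate in the shaded tank for 24 hours without nutrients.

Sample every bottle at 0, 12 and 24 hours. Fix duplicate 1.5 mL aliquots in 0.5% glutaraldehyde for 15 minutes, flash-freeze, and store at -80 °C. Count with SYBR Green, including dim cells, ideally before run two.

Regress ln(final/initial)/days against the fraction of whole seawater added. Use each bottle's measured initial count, because roughly a tenth of the bacteria can pass the filter, and assuming cell-free diluent inflates both rates. The controls show each run's carryover and its growth. The intercept is growth and the negative slope is grazing. Multiply each by mean undiluted abundance and about 20 fg C per cell for carbon fluxes.

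Filtration can release carbon and inflate growth, so pump slowly.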